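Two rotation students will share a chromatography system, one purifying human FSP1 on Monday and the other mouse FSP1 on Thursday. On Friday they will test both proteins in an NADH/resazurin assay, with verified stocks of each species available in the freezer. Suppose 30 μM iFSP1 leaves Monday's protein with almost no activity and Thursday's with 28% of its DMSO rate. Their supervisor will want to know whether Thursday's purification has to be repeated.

Purified mouse FSP1 is inhibited by iFSP1 in the NADH/resazurin assay, with an IC50 around 13 μM, compared with around 0.3 μM for human FSP1.

**1. Would the 28% reading show that Thursday's protein is faulty?**

No. The dose is more than twice the mouse IC50, so genuine mouse enzyme should lose much of its activity. The compound's reputation for sparing mouse FSP1 holds in cells at 10 μM and does not extend to this test. Repeating a sound purification would simply yield another inhibited batch.

**2. How should the students judge it?**

They should measure dose-response curves for both verified stocks, with Thursday's protein beside them. They dilute the mouse samples to 3 μM and the human stock to 0.3 μM in 375 mM NaCl, 100 mM sodium phosphate, pH 7.0. After 10 minutes with an iFSP1 series or 0.1% DMSO, they add NADH to 500 μM. They monitor 340 nm every 15 seconds at room temperature, shaking at 300 rpm, and add 200 μM resazurin when the baseline is steady. They then divide the slope of the first 10 readings by the DMSO slope and fit against log inhibitor concentration over three independent runs.

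**3. What if the supervisor also asks whether the tubes were swapped?**

Identifying species with iFSP1 is unvalidated, so the students must first show that it separates the verified stocks at one shared enzyme concentration, well below the inhibitor dose. The first dose to try is about 2 μM, because curves with equal Hill slopes are furthest apart at the geometric mean of their IC50 values. They should adjust it to their own curves and expect human enzyme to be inhibited more. If the stocks do not separate, intact mass settles the species. When Thursday's protein matches the mouse stock, they should keep it and skip the repeat purification.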